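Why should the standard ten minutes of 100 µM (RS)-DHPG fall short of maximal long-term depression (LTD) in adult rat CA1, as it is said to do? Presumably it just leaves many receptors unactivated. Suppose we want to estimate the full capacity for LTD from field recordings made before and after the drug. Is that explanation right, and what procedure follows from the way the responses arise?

The shortfall is established in sagittal dorsal and horizontal ventral slices from young adult males, with CA3 removed and GABA-A and NMDA receptors blocked. At 40 minutes, LTD is about half its maximum. Partial activation of group I metabotropic glutamate receptors is the probable reason, though injury, slow washout or off-target action could add to the depression at high concentrations.

Start with the signal. The fibre volley reflects how many axons fire, and the field EPSP slope reflects the resulting synaptic response. Plotting slope against volley amplitude, at one to ten times threshold, therefore gives a gradient that measures synaptic strength. Obtain it before and 40 minutes after DHPG:

LTD (%) = 100 × (1 − gradient after / gradient before).

Next, describe how LTD rises with concentration C, using a slope factor n:

LTD = maximum × Cⁿ / (Cⁿ + EC50ⁿ).

The EC50 is around 120 µM dorsally and 70 µM ventrally, so 100 µM lies in the middle of the rise. A smaller response there could mean either a lower maximum or a higher EC50. A lone measurement at 1 mM should come close to the top, but cannot show that the curve has flattened. Several concentrations are therefore needed, which leads to this procedure.

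1. Match dorsoventral origin and cutting method across groups.
2. Dissolve DHPG freshly in saline, using about 3.7 mg per 20 ml for 1 mM, and check the pH.
3. Expose separate slices for ten minutes to 0, 10, 30, 100, 300 or 1,000 µM, with an additional 3 mM condition for dorsal slices, and calculate LTD for each.
4. At high concentrations, verify that volleys remain stable and that joint mGlu1 and mGlu5 blockade prevents LTD. If either control fails at 1 mM, drop to 300 µM and test again.
5. Confirm that the two highest concentrations give the same depression.
6. Fit the equation with n free, and report the fitted maximum as capacity and the EC50 as sensitivity.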